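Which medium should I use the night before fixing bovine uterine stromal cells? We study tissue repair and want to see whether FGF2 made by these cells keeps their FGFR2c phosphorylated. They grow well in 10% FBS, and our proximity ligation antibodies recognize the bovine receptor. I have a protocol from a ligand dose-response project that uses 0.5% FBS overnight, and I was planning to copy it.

Keep your main wells in 10% FBS, run 0.5% FBS beside them for the same 16 hours, and stain for the cells' own FGF2 under both conditions. The borrowed protocol was built for ligand that you pipette in. Withdrawing serum can turn down the ligand that cells make, giving you a false negative beside a perfectly good positive control.

For each medium, prepare a vehicle well, a 10 ng/mL FGF2 well, a 300 nM infigratinib well and a combined well. Use 5 µg/mL heparan sulfate throughout, treat for 30 minutes, then fix and score puncta per nucleus. Do the ligand staining on wells that received no FGF2.

Abundant basal puncta that the inhibitor removes, together with cellular FGF2, suggest a loop. Blocking and knocking down FGF2 will help exclude a serum factor.

The warning comes from a little work in endometrial cancer and may not apply to cattle. Experience differs among labs, and some cell types sustain FGF loops without serum. Compare your stains first. If FGF2 is unchanged, low serum remains a useful, cleaner option.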